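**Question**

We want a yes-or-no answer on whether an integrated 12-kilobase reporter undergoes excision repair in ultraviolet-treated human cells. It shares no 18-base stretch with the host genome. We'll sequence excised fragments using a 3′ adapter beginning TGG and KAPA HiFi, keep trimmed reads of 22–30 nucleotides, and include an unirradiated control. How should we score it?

**Best answer**

Short reads usually raise fears of ambiguous mapping, but your reporter is distinct enough at those lengths.

Preparation can also yield unintended products, as when a dye meant for a protein's blocked cysteine ends up on its amines. In libraries like yours, KAPA HiFi can amplify adapterless fragments, probably by priming on internal TGG. Trimming then shifts their ends toward the lesion and creates a false downstream motif, which is why incision mapping calls for discarding TGG-followed reads.

That misleads only if the exact end matters. A shortened reporter read still comes from a fragment excised from the reporter. Align to the genome plus reporter, keep uniquely mapped reads without any flank filter, and look for signal clearly above the unirradiated control.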